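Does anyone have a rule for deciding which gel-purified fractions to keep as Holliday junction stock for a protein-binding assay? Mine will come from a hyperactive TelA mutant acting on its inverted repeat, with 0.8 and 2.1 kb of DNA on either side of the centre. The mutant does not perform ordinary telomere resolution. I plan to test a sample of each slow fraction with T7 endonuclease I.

Don't require the textbook two-arm bands at 1.6, 2.9 and 4.2 kb. The nuclease can cut this kind of junction mainly into single arms, so look at 0.8 and 2.1 kb as well. Making the site's centre asymmetric won't reliably prevent that.

Run each fraction without nuclease, and run unreacted linear substrate with it. If either control shows arm-sized pieces, locate their source first. Otherwise, keep every fraction whose slow band is removed by a digest that spares linear DNA, even if single arms are all you get.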